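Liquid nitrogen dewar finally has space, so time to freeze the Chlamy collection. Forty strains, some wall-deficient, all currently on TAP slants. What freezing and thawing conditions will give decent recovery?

I'd freeze in 5% methanol, cool slowly and thaw fast. Methanol generally works better than DMSO for Chlamydomonas. Try a walled strain and two wall-deficient ones first, since the latter recover less reliably.

Grow cells from the slants in liquid TAP to about 1 to 2 million per mL. Mix 1:1 with cold 10% methanol in TAP, giving 0.5 to 1 mL per cryovial, and work promptly in dim light. Avoid concentrating them much, because high density reduces survival. Put the vials in an isopropanol freezing container at minus 80 °C for about 90 minutes, then move them straight to the dewar, preferably the vapor phase. Freeze at least three vials per strain.

Thaw in a 35 °C bath for about two minutes, just until the ice disappears. Dilute into 10 mL TAP, leave overnight in dim light without shaking, then return to normal light and plate some. Expect growth in one to two weeks. Walled cells can be gently pelleted to remove methanol, but for wall-deficient cells, rely on dilution and spread gently, ideally with a starch slurry.

For poor survivors, compare 3% and 5% methanol, or try the GeneArt Cryopreservation Kit for Algae. Keep every slant until a test vial of that strain has regrown, and never store vials at minus 80 °C long term with this method.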